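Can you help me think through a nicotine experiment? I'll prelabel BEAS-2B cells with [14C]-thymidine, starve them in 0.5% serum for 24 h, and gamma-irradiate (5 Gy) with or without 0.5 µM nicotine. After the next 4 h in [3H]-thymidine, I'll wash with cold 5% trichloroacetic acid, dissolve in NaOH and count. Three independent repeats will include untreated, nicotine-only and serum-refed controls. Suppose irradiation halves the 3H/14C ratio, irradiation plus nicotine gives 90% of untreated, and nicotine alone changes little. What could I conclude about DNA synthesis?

You could conclude that nicotine largely overcomes the early suppression of DNA synthesis caused by irradiation. Incorporation rises from 50% to 90% of untreated, so about four-fifths of the inhibition is relieved, provided that the three repeats agree.

The 14C prelabel reports how much pre-existing DNA is in each sample, while acid-insoluble 3H reports new synthesis. Their ratio therefore corrects for differences in cell number and recovery. Because nicotine alone changes little, the rescue is not readily explained by a general boost in replication or thymidine uptake. The serum-refed control shows how responsive the starved cultures are over the same window.

Could the halving reflect cells dying, with nicotine merely keeping them alive? That would require roughly half of the replicating cells to be incapacitated early in the labelling period while still contributing their 14C. After 5 Gy, epithelial cells like these die mainly over days, often after attempting mitosis, so little apoptosis is expected within 4 hours. Any cells that detach and wash away also remove their 14C. Death is thus far too slow to explain the drop, whereas damage checkpoints reduce origin firing within about an hour.

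The natural interpretation is that nicotine weakens the checkpoint response, allowing cells to keep making DNA after irradiation. Report each ratio relative to its own experiment's untreated value, and test the radiation-by-nicotine interaction on log ratios, with experiment as a blocking factor.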